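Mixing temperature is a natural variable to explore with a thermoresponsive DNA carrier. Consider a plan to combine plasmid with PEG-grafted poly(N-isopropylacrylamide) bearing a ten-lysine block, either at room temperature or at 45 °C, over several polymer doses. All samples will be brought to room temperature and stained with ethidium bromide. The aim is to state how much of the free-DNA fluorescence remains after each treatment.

This copolymer can dim ethidium by roughly a quarter even without DNA, so subtracting dye alone may exaggerate compaction under both treatments. On the same plate, read dye alone, free DNA with dye, and polymer with dye at each dose, handled like the samples. Concentration-matched subtraction gives the remaining fraction as (polyplex − polymer blank) / (free DNA − dye alone), a usable correction whose superior accuracy remains unconfirmed. Adopt it whenever the polymer shifts the background appreciably relative to either the net free-DNA signal or the residual signal. Otherwise, keep the dye-only blank.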